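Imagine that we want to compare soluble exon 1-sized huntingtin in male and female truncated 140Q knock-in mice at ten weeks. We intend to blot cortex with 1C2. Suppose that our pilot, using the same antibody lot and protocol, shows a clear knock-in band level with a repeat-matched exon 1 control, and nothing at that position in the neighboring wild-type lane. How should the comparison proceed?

A band appears only when three things hold. The protein must be soluble enough to enter the resolving gel, it must stay on the membrane, and the antibody must bind it well enough to give a signal.

Each requirement can fail for this fragment. The soluble pool in striatum shrinks as mice age, PVDF can lose the protein, and 1C2 can miss it in truncated 140Q brain where mEM48 detects it. That is why a blank 1C2 blot would call for mEM48. Results vary among labs, however, so a controlled blot of your own material decides the matter.

Your pilot is that check. A clear signal means that all three requirements are met. Alignment with the exon 1 control places the band correctly for your gel, and the empty wild-type lane rules out mouse IgG heavy chain, which also runs near 50 kDa. Whatever makes 1C2 miss the fragment elsewhere, it is detecting it here. The procedure therefore follows from preserving the pilot conditions.

1. Collect cortex from both sexes at ten weeks, so that age does not confound the comparison.
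2. Prepare every lysate as for the pilot, and load equal amounts of total protein.
3. Keep the same gel and membrane, and put both sexes on each gel so that transfer differences do not mimic a sex difference.
4. Carry the wild-type and exon 1 controls on every blot to mark the correct band.
5. Probe with the same lot and dilution of 1C2, and image below saturation.
6. Subtract local background, divide each band's signal by its lane's total protein signal, and compare the sexes with each mouse as one replicate.

Go ahead with 1C2 as planned.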